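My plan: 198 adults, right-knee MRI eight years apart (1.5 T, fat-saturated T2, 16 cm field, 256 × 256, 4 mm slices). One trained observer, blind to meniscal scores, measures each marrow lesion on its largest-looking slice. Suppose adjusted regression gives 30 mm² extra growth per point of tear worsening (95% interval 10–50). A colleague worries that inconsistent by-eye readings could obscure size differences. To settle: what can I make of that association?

The important detail is that the by-eye measurement is the outcome of the regression, and the observer making it cannot use the meniscal scores. Choosing the largest-looking slice and judging a hazy lesion edge will certainly add error. Pixels are about 0.63 mm across, and 4 mm slices will cut a lesion somewhat differently at visits eight years apart. As a rough guide, misplacing the whole boundary of a 15 mm lesion by one pixel changes its area by 30 mm², so a change that small in one person would mean little.

Across 198 people, however, random error in the outcome widens the confidence interval without systematically shifting the slope. That scatter is already included in the interval of 10–50 mm². The colleague's concern would have mattered had the result been a wide interval spanning zero, because a real difference could then have been hidden. Here the association has emerged despite the noise.

To create the association, the readings would have to overstate growth specifically in people whose tears worsened. Blinding to the scores guards against that, even though the menisci are visible on the images. Using one trained observer and the same method also means that a general habit of drawing generous or tight boundaries applies throughout and largely cancels between scans.

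The result can therefore be reported as it stands: each point of tear worsening is associated with about 30 mm² more growth in maximal marrow lesion area over eight years, after adjustment, with values from 10 to 50 mm² compatible with the data. Since both changes cover the same period, this shows that they progress together without establishing which drives the other. Reading inconsistency has cost some precision, but it gives no reason to discount the finding.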